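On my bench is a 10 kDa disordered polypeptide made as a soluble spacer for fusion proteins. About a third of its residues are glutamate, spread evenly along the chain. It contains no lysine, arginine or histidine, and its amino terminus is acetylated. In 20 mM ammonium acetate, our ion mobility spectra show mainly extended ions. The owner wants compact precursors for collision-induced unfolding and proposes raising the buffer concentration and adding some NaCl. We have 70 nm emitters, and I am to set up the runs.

This chain has no positively charged groups at neutral pH, even at its amino terminus. That settles my one concern about adding salt. When a disordered protein is compacted by attraction between positive and negative regions, salt screens the attraction and the ions become more extended and more highly charged. In that case I would keep the ionic strength low. Here there is no such attraction to lose. The glutamates repel each other, and screening should let the chain contract, so I will follow the owner's plan.

First, I will prepare 20 mM ammonium acetate as the reference, then 100 mM ammonium acetate with and without 25 mM NaCl. From I = ½Σcᵢzᵢ², counting each ion's concentration and charge, the ionic strengths are 20, 100 and 125 mM. I will hold pH and protein concentration constant. Our emitters are narrow enough to tolerate that salt.

Next, I will spray each sample in replicate, keeping the same polarity, tip size and gentle source settings, and record mobility for every charge state.

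For each run, I will normalise every collision cross section distribution to unit area, multiply it by its charge state's share of the spectral intensity, and add them together. The mean and the fraction below a fixed compact cutoff will show which solution works best. I expect more salt to help, although I cannot predict how much contraction will survive spraying. These trapped ions tell me about relative populations rather than exact shapes in solution.

Finally, I will take the condition with the strongest reproducible compact signal, isolate an intense, low-charge ion, and confirm that its mobility is compact. Keeping the adduct selection consistent, I will step up the collision voltage and record the unfolding curve as usual.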